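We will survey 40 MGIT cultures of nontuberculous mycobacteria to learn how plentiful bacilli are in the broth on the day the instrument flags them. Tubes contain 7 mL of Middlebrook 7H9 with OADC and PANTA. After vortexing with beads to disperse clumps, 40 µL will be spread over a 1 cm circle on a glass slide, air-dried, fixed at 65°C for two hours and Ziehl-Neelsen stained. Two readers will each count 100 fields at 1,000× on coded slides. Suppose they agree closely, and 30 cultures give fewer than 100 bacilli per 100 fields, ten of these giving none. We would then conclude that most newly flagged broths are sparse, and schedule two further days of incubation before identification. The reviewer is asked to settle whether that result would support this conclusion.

Let us first see what the count would mean if every bacillus were visible. A 1 cm circle covers about 79 mm². Assuming a typical field diameter of 0.2 mm, 100 fields cover 4% of it, representing 1.6 µL of broth. Our threshold is then about 60,000 bacilli per mL. MGIT tubes typically flag at around 100,000 to a million CFU per mL, which would give 160 to 1,600 bacilli. Nontuberculous species may flag lower, but ten blank smears from cultures consuming enough oxygen to trigger the sensor should make us pause.

Reader error is an unlikely explanation, given coded slides and close agreement. Residual clumps could make us miss some organisms, but bead vortexing reduces that problem, and severe patchiness would tend to make the readers disagree. Both readers, though, can count only what remains on the glass and holds the dye.

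A bacillus arrives with a waxy surface and dries onto plain glass among broth salts, without the mucus that anchors a sputum smear. It is then flooded with hot carbol fuchsin, rinsed, treated with acid alcohol, rinsed, counterstained and rinsed again. The albumin in OADC and two hours of heating may help it stick, but we have no measure of how well, and the deposit could lift as its salts redissolve. If the bacillus stays, it may still lose its colour, since some nontuberculous mycobacteria, especially rapid growers, are only weakly acid-fast. Either loss could give both readers the same low count from a well-populated broth.

I am therefore confident that this result would not by itself support the conclusion, although loss during staining remains a risk rather than a finding. We should hold off on the two extra days and compare the smears with direct phase-contrast counts of the same flag-day suspensions, in sealed counting chambers under appropriate containment, including tubes with blank smears. That count involves no washing or staining, and we should call the broths sparse only if it is also low.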